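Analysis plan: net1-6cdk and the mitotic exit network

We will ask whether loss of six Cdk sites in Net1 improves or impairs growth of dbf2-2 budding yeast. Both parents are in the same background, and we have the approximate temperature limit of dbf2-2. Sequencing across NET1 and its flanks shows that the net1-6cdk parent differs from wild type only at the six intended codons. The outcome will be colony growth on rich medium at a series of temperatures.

The usual approach is to cross the existing strain and compare double mutants with single mutants. Its flaw appears when the allele also encodes an epitope tag, which can reverse the direction of an interaction. With a C-terminal TEV-9Myc tag, net1-6cdk reportedly worsens dbf2-2, whereas untagged it suppresses. That evidence concerns one allele and is partly unpublished, but it would justify rebuilding a tagged parent, since a tagged wild type cannot exclude an effect requiring both tag and mutation.

Our parent differs at the six codons alone, so it has no tag and there is nothing to rebuild. We will cross it directly.

1. We will mate the parents, sporulate the diploid, dissect tetrads and germinate the spores at 23°C.
2. We will follow the unmarked NET1 allele by PCR or sequencing. We will also genotype DBF2 by sequencing, because suppression could hide its temperature sensitivity.
3. We will keep several independent double mutants, together with wild-type and single-mutant siblings, and confirm that the dbf2-2 single mutants remain temperature-sensitive.
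4. We will adjust cultures to equal density and spot tenfold dilutions, placing all four genotypes on every plate.
5. We will incubate plates both below and above the dbf2-2 growth limit. Poorer growth of double mutants where dbf2-2 still grows will count as enhancement. Growth where dbf2-2 fails will count as suppression. We will require independent isolates to agree.
6. We will check that the allele blocks early Cdc14 release by confirming that Cdc14 remains nucleolar as spindles begin to elongate.

We will attribute a consistent interaction to the six substitutions. Suppression would not by itself prove that early Cdc14 release inhibits the exit network, because the substitutions may have other effects. Any claim about exit timing will require synchronized cells, since colony growth does not measure it.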